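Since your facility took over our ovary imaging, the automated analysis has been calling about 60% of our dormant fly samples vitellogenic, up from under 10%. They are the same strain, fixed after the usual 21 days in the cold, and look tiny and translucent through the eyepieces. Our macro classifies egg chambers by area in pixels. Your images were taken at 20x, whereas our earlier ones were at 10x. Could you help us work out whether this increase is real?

The increase is very likely an artefact. With the same camera and binning, 20x gives each egg chamber four times the pixel area, pushing previtellogenic chambers over your old threshold.

1. Compare pixel sizes in the metadata for both image sets, or use a stage micrometer, since cameras and adapters also affect scale.
2. Multiply your area thresholds, including debris filters, by the square of (old pixel size divided by new), then rerun. You shouldn't need to reimage.
3. Score about 30 samples blind for visible yolk (stage 8 onwards), including some flagged ones.

If the rate stays high but you see no yolk, check the outlines for merged or flattened chambers. If yolk really is present, check the incubator log and age at collection. For future runs, set the thresholds in square micrometres.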